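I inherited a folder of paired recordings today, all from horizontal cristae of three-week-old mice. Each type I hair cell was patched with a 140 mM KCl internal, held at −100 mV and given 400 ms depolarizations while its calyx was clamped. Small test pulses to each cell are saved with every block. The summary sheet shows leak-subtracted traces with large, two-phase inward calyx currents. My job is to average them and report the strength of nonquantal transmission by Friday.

A quick average could count potassium delivered by the electrode as transmission. Once a hair cell seal fails, positive commands can push pipette K+ onto the calyx, giving graded responses with both phases. Leak subtraction would conceal the failure, so I need the raw files.

The presynaptic channel matters most, and I will go through it block by block. Holding voltage divided by holding current should exceed roughly 100 MΩ. Something like −10 nA at −100 mV means 10 MΩ, practically an open tip. The test pulses must show membrane capacitance, and the depolarizations must recruit voltage-gated current with tails. I will judge by shape, because a healthy type I cell can conduct almost as much as a failed electrode.

Next comes the calyx. A real response should build gradually and drop abruptly at repolarization. Mirror-image jumps count against it, as does a time constant within about 10% of the calyx's own test-pulse relaxation.

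Only intact blocks go into the average. These cutoffs are guides and partial failures may be subtler, so I will list doubtful blocks separately.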